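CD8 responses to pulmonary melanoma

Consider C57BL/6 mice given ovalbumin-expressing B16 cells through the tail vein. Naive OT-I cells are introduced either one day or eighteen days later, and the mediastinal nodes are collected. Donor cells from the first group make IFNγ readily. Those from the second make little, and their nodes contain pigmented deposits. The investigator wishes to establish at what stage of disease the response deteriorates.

The decisive group is still missing: mice with established nodules and tumor-free nodes. The existing groups differ in both invasion and time since injection, so the deposits cannot yet be blamed. Within about a week of seeding, expect small nodules to activate naive cells efficiently while yielding few IFNγ producers. This requires neither invasion nor continued growth. The day 1 response is the exception, probably because dying cells in the inoculum activate antigen-presenting cells.

1. Schedule transfers at day 1, around day 7, and after invasion, alongside unchallenged recipients. Regard day 1 as a positive control. Use the same harvest intervals throughout.

2. Run a stable, noninvasive melanoma in parallel. An aggressive line can enter the nodes during the second week, while the assay is under way.

3. Determine node status at transfer and at harvest. Quantify a melanoma transcript by PCR, normalized to a housekeeping gene, with a threshold taken from unchallenged nodes. Calibrate by adding 1 to 1,000 tumor cells to node samples; detection near ten cells per million is realistic. Verify with fluorescent tumor cells or outgrowth in culture.

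4. Assess recognition by the transient marker CD69 at 24 hours. Assess function in separate animals five days after transfer, staining for intracellular IFNγ after a five-hour peptide restimulation.

5. Read the two together. Poor IFNγ indicates ignorance only when CD69 is also at background. With normal CD69, it points to incomplete differentiation. Confirm proliferation by dye dilution, and exclude other programs by measuring IL-4, IL-5, IL-9, IL-10 and IL-17. A defect in nodes that remain negative cannot depend on invasion.

These expectations rest on limited work with related lung melanomas and one strong foreign antigen. Results differ among laboratories, so use the intermediate group to verify them in your model. The design does not distinguish weak dendritic cell activation from suppressive factors draining from the tumor.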